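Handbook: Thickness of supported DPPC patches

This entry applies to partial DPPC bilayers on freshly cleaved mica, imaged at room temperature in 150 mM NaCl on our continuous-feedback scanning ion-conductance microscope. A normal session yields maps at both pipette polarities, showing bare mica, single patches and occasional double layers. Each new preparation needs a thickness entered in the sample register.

Pipette standoff, d, is greatest near zero surface charge and decreases for either sign. Switching polarity roughly mirrors this dependence, so averaging leaves charged mica looking too low and DPPC too tall, potentially by several nanometres.

1. Look for stacked layers first. Their identically charged faces cancel the standoffs, so that step is your best thickness. For height above mica itself, use atomic force microscopy (AFM) at about 100 pN, or continue below.
2. Scan one field at +100 and −100 mV with a 99% setpoint. Wait 2–5 minutes after switching so the signal settles.
3. Level, align and subtract the maps. The histogram peak separation gives Δh = h(−100) − h(+100). Steps between stacked layers should vanish, confirming equal charge.
4. Calculate σ_lipid − σ_mica ≈ 5.8 Δh, with charge density in mC/m² and Δh in nm. The factor holds for this salt and these settings, with inner radii of about 10–50 nm.
5. Simulate axisymmetric Poisson–Nernst–Planck approach curves across ±50 mC/m² to obtain d(σ, V), meshing finer than the Debye length near surfaces. Enter your own geometry, because standoff scales with radius. Typical inputs are 15 nm inner radius, 30 nm outer radius, 3° half-angle and −25 mC/m² wall charge.
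6. Repeat approach curves over bare mica at both biases, in quick succession to limit drift. Match their standoff difference to the simulation to find σ_mica, then add the contrast to find σ_lipid.
7. Calculate t = h(V) − d(σ_lipid, V) + d(σ_mica, V). Register it with both raw heights, expecting roughly a nanometre of uncertainty.
8. Check t against stacked steps or AFM, because agreement between corrected polarities is largely built in. The correction has been checked on few lipids, and only for deriving charge from known thickness, so label t an estimate.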